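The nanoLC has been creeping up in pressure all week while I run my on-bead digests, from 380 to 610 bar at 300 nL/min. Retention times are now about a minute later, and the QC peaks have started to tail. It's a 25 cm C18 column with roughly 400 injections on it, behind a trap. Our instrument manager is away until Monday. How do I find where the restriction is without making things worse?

The likeliest restriction is a fouled trap or column inlet, since on-bead digests can carry over bead fines and undigested protein. You can locate it by removing components from the outlet end and reading the pressure after each one.

Pause the queue, freeze the remaining digests and look at the week's pressure logs first. If loading runs through the trap to waste and that pressure has also climbed, suspect the trap or its lines. If only the gradient pressure has risen, suspect the column or emitter.

Turn off the spray voltage, and always stop the flow and let the pressure fall to near zero before opening a fitting, because sudden decompression can disturb the packing. At 300 nL/min and your usual starting solvent, record the pressure with everything connected, then without the emitter if it detaches, then without the column, and finally without the trap. The column should account for most of the original 380 bar, with the trap and open tubing contributing relatively little. You are looking for the part holding the extra 230 bar.

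If it is the trap, emitter or a transfer line, replace it. If it is the column, run 80% acetonitrile with 0.1% formic acid forwards at 150 to 200 nL/min for an hour or two, away from the source, then re-equilibrate. Keep the pressure limit below the lowest component rating, and don't backflush, as some columns have no inlet frit. A column that still tails after washing has earned replacement at 400 injections. If pressure stays high with the consumables removed, leave the valve and pump for Monday or call the vendor.

Before restarting samples, check the remade fittings for leaks and run a blank and a QC, since a poorly seated connection also causes tailing. To prevent a repeat, separate the digests from the beads twice, desalt them, and spin at 16,000 g for 10 minutes, leaving the last few microlitres behind.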